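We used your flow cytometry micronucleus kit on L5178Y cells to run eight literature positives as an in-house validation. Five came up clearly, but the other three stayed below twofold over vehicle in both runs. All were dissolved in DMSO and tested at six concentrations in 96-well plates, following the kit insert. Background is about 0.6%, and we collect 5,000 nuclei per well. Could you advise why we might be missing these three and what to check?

My best bet is missing metabolic activation or an unsuitable concentration range, depending on the compounds. Your background is fine, so start by checking each miss against its published conditions and your cytotoxicity data.

1. They may need S9, as cyclophosphamide and benzo[a]pyrene do. Treat for 3 to 4 hours with 1 to 2% induced rat liver S9 plus cofactors, wash, and harvest at about 24 hours. If you already use S9, check it with cyclophosphamide at 3 to 5 µg/mL.

2. Six concentrations can miss a narrow window, especially for aneugens. If survival drops abruptly, use 1.2 to 1.4-fold steps up to 50 to 60% cytotoxicity by relative population doubling. If there was little toxicity, go higher, up to 10 mM, 2 mg/mL or precipitation, whichever comes first.

3. The timing may be wrong. Aneugens and antimetabolites often need 24 hours of continuous exposure, while strong cell cycle delay calls for a later harvest. Look for arrest in your DNA histograms.

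4. The compounds may have degraded, precipitated or evaporated. Use fresh stocks, inspect the wells and seal volatile compounds.

Repeat in duplicate with short treatments with and without S9, plus a continuous treatment. Make slides from the same cultures: a positive by microscopy points to gating or lysis, while two negatives justify trying a new compound lot.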